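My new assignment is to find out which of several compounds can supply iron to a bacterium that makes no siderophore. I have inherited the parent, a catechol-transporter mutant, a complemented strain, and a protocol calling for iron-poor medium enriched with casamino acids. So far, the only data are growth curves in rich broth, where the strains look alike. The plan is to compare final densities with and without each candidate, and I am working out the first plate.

Everything rests on the untreated wells being free of usable ligand, and I cannot assume that. Casamino acids may contribute catechol-like iron carriers. The parent could then grow without help, leaving good candidates looking useless and the mutant looking unfit. This is known from only two staphylococcal species, so I need to test it here.

My first plate will therefore contain no candidates. I will grow washed cells with and without casamino acids, crossing each condition with zero or 20 µM added FeCl₃. If the supplement favors the parent, and both iron and complementation rescue the mutant, I will treat it as a ligand source. If iron leaves the gap open, I will look for another defect.

I would rather drop the supplement anyway. Should iron-replete yield be too low, I will add just enough purified amino acids and recheck. Once parent and mutant both struggle unaided, both respond to iron, and only the parent responds to a known catechol, I can compare each strain's blank-corrected OD gain from the candidates.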